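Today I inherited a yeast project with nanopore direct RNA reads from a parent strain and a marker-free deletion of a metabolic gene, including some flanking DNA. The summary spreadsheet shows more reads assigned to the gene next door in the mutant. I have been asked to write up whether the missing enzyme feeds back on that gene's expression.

I need to know where those extra reads begin. The deletion may have removed terminators on both strands and left unannotated promoters firing into neighbors, even divergent ones. The spreadsheet would score that as induction. I'll plot unique alignments by strand across both flanking genes in both strains, keeping faint signal visible. Do any parental RNAs start outside the deleted stretch and stop within it? If they now cross the junction and enter the neighbor, I can only report an effect of this allele, and feedback remains unproven.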